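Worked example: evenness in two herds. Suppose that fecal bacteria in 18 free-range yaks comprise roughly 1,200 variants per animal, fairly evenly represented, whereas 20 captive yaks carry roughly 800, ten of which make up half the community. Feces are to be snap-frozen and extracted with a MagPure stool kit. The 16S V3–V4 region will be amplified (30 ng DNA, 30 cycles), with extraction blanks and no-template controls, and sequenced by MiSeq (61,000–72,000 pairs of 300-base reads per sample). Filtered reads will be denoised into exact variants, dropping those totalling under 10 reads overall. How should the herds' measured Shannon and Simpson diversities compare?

Let's start with what a perfect measurement would give. For 1,200 equally common variants, Shannon diversity is ln(1,200), or 7.1, and Simpson diversity (1 − D) is 0.999. If ten variants share half a community and 790 share the rest, we get at most 5.2 and 0.975. In effective numbers of variants, that Shannon gap is nearly sevenfold.

Stool kits are generally designed around human feces, and rely on plentiful bacteria, breakable cells and removable inhibitors. Yak feces contain more fiber and plant phenolics, so we should ask whether extraction could distort the comparison. They are still rich in bacteria with broadly similar cell walls, and purification removes most inhibitors. Uneven lysis and 30 PCR cycles will shift proportions, but closing our gap would require a few free-range variants to be inflated by tens of times. Nothing here suggests such herd-specific bias.

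Could we instead lose the free-range variants through shallow sampling and filtering? If roughly 40,000 pairs survive processing, we average about 33 reads per variant per animal, and the ten-read cutoff applies across all samples. Denoising will lose some of the rarer variants, but these contribute modestly to Shannon and very little to Simpson.

We should therefore measure higher Shannon and Simpson diversity in the free-range herd. As rough estimates, we expect natural-log Shannon values of 6.3–7.0 versus 4.6–5.2, and 1 − D above 0.995 versus about 0.96–0.975. If our software reports Simpson dominance, D, the captive herd will have the larger number.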